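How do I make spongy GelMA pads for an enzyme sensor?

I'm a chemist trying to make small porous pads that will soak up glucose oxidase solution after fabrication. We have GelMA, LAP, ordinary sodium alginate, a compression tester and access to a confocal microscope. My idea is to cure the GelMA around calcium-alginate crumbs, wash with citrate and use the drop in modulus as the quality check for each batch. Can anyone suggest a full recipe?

Start by cutting the alginate down to about 16 kDa. Citrate will liquefy ordinary crumbs, but their chains can still be in your pads two days later, probably because they cannot get through the GelMA mesh. Even a bottle marked "low viscosity" may contain 170 kDa polymer.

1. Heat a covered 20 mg/mL solution in water at 80 °C for three days with stirring. This is the step that matters most.
2. Dialyze against water with a 3.5 kDa cutoff. Avoid 12–14 kDa tubing, which may let your shortened chains out.
3. Freeze-dry. Budget 8–10 days for 20 g, or scale down.
4. Dissolve again at 20 mg/mL and gel in 13 mg/mL calcium chloride. Blend for 30 seconds, centrifuge gently for five minutes and discard the supernatant. Expect irregular crumbs up to roughly 400 µm.
5. Add them to 10% w/v GelMA containing LAP, at 16 g wet crumbs per gram of dry GelMA.
6. Cast a 1 mm layer, hold at 5 °C for 15 minutes, then expose to 365 nm light at 10 mW/cm² for ten minutes.
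7. Soak for 48 hours at 37 °C in 55 mM sodium citrate in phosphate-buffered saline, whose phosphate also captures calcium. Rinse before loading enzyme. This long soak is only for cell-free gels like yours.

Choose a different quality check. The modulus should fall more than tenfold relative to solid GelMA, but a partly emptied pad will be about as soft. Instead, make pilot pads with fluorescein-labeled alginate, both heated and unheated, and take confocal images through the center before and after soaking. If the heated version still glows, soak longer and check its size by gel permeation chromatography if you can. Assess pore interconnection separately.

Do run that pilot, because reports from different labs are mixed. The imaging evidence neither rules out traces nor defines a molecular weight threshold, so repeat the check for bigger pads, denser GelMA or another alginate.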